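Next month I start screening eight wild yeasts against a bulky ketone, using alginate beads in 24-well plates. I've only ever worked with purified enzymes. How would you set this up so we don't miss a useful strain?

I would run every strain as free cells alongside the beads. A bulky, poorly soluble ketone may cross the gel slowly, so beads alone can make a good strain look inactive. Eight strains in both formats, in duplicate, fit on two plates with controls.

Grow the yeasts in YPD for about 48 hours at 25 to 28 °C, wash them, and use equal wet weights, around 50 to 100 mg per well. Drip cells in 2% alginate into 0.1 M calcium chloride, aiming for 2 mm beads, then cure for 30 to 60 minutes and rinse. Use 1 mL per well of 50 mM MES at pH 6.5 with 10 mM calcium chloride, avoiding phosphate and citrate, which dissolve the gel. Add 2 to 5% glucose and top it up daily. The cells use it to regenerate their own NAD(P)H, so you need no added cofactor.

Start with 2 mM ketone and 2% DMSO, and run a second set at 10 mM if you can, since toxicity varies between strains. Shake at about 200 rpm and 25 to 28 °C under a breathable seal in a humidified incubator. Include cell-free beads with ketone to reveal losses, cells without ketone to identify metabolite peaks, and an easy substrate such as ethyl acetoacetate to show that each strain is active.

Set up separate plates for 24 and 72 hours and extract whole wells, beads included, because hydrophobic products often stay in the gel or cells. Transfer to glass or polypropylene first, as ethyl acetate attacks polystyrene. Measure product and ee by chiral GC or HPLC, since your usual 340 nm assay won't work with whole cells. It is worth making the racemic alcohol with borohydride now to check separation and spike recovery.

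Keep any strain with high ee, even at 5% conversion, as conversion is usually easier to improve. For a slow hit, try setting the beads in 2% w/v zinc chloride. With Candida parapsilosis, zinc beads can take sluggish ketones further than calcium beads, possibly because its reductase is a zinc enzyme, though they fade sooner on reuse. This may not hold for other yeasts or with glucose, so compare both gels in capped vials, using 25 mM Tris at pH 7 with 4% v/v isopropanol to regenerate the cofactor.

Before discarding a negative, test its lysate with NADH and NADPH plus a recycling system, which catches useful enzymes hidden by poor uptake.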